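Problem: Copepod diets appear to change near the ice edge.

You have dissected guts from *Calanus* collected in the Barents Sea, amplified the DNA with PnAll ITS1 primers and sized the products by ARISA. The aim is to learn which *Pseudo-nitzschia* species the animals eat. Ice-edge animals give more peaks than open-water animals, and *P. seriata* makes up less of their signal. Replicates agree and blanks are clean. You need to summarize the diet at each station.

A PnAll peak of plausible length does not necessarily come from *Pseudo-nitzschia*. The primers perfectly match *Fragilariopsis oceanica*, a common Arctic diatom, and may amplify other cold-water genera that a copepod swallows. Counting *F. oceanica* turns a diet of two target species into three. If it supplies a fraction f of the signal, it also multiplies every target's share by 1 − f. Since it favors cold, salty water, both errors can resemble a geographic change in feeding.

To resolve this, work through the following steps.

1. Measure your instrument's size offset with sequenced products, correct the traces and bin at 1 bp.
2. Identify the peaks before counting anything. This step matters most. Accept *P. pungens* at 142 bp, *P. obtusa* at 147, *P. seriata* at 150 and 151, *P. delicatissima* at 168, *P. arctica* at 178 and *P. granii* at 180. Note that *P. australis* also gives 150. Mark 190 as *F. oceanica*, and leave everything else unassigned, even to genus.
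3. Count confirmed species, with *P. seriata* counted once. Add unassigned peaks only for an upper estimate.
4. Divide each target's signal by the sum of confirmed target signals in that sample. If there are none, record zero richness and undefined proportions.
5. List *F. oceanica* and unassigned peaks separately as fractions of the whole signal.
6. Repeat the comparison with unassigned peaks in the denominator, and sequence any that change the answer.

Verify the size list for the Barents Sea by sequencing common peaks now and periodically afterward. If the ice-edge contrast disappears after classification, it was not evidence of a change among the confirmed *Pseudo-nitzschia* eaten. Any remaining contrast concerns amplified ITS1 copies, since this calculation has not been validated against cell counts.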